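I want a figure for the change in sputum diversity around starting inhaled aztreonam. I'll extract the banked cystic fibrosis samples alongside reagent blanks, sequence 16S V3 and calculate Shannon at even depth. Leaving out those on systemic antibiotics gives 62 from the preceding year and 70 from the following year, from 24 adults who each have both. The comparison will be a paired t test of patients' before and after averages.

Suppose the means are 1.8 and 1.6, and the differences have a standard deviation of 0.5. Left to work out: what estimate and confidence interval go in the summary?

Let's first settle what we are counting. We have 132 samples, but samples from one person resemble each other, and treating them as independent would misstate our precision. Here each patient is reduced to one after-minus-before difference, giving us 24 independent values. Stable differences between patients cancel, and someone who supplied many samples gets no extra weight. Averages based on fewer samples are noisier, but that noise is already included in the standard deviation of 0.5. So repeated sampling does not undermine this test.

Next, Shannon responds to the number and evenness of sequence types. Could something technical move it by 0.2? Even depth removes the library-size effect, while reagent contamination would have to contribute an appreciable share of reads preferentially in one period. That is unlikely in bacteria-rich cystic fibrosis sputum, and we have blanks to reveal it.

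What would we see if aztreonam did nothing? We would expect differences near zero, plus any drift from disease progression between the two years. Such drift could contribute to a change this small, so it limits attribution to the drug. It does not invalidate a description of the change around starting treatment, which is what we want.

Now we can do the arithmetic. The mean change is 1.6 − 1.8 = −0.20, and its standard error is 0.5/√24 = 0.102. With 23 degrees of freedom, the t multiplier is 2.069, giving a margin of 0.21.

Our summary should say that, among 24 adults, mean Shannon diversity went from 1.8 in the year before starting inhaled aztreonam to 1.6 in the year after, a change of −0.20 (95% confidence interval −0.41 to +0.01; paired t test, p ≈ 0.06), excluding samples taken on systemic antibiotics. The estimate suggests a modest decline, with an interval that just includes no change.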